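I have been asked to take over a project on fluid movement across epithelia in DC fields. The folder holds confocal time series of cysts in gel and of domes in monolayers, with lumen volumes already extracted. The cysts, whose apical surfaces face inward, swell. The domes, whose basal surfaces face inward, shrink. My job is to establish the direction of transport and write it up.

Basal-to-apical pumping would explain both, and I am tempted. But a dome belongs to a sheet, and the field makes that sheet crawl. If crawling breaks the rim, a dome could empty while transport is filling it. Repeats would reproduce the wrong sign, and tracking alone would only expose the problem. I need to stop the movement.

I will titrate LY294002 on flat monolayers at our field, inhibiting PI3K just enough to bring velocity near zero. I will start around 25 µM, since twice that can send cells backward. Then I will remove the drug-absorbing silicone stencils, preincubate for an hour and perfuse the same dose, running field and sham with and without drug.

Stalling may be patchy, so I must measure motion around every dome. Only those below a cutoff set from shams, blind to volume, will count toward transport. I will compare them with drug-treated shams and list the movers separately.

I expect stationary domes to swell, implying inward transport in either orientation. Plotting volume change against speed will check that. With support from only one cell line and one drug, I will claim a provisional direction and no rate.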